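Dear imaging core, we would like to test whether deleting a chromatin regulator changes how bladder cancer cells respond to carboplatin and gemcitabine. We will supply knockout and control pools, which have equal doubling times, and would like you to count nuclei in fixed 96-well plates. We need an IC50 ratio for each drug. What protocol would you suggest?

Unequal growth is the familiar threat to such ratios, but your matched doubling times answer that.

Our concern is that fixation freezes an unfolding response, so anything running late is entered as a non-event. Typing of Campylobacter from cattle suffers from this: isolates that release hydrogen sulfide slowly are called non-producers at the routine three-day reading, and need five.

Here the late event would be the loss of carboplatin-damaged cells, which probably pause for days before dying. Our software would count their nuclei along with those of true survivors, and could make a resistant pool look ordinary.

With protein staining of ovarian cancer cells, a 72-hour assay can miss considerable carboplatin resistance altogether. Whether that extends to your cells and our counts needs checking, so we suggest sister plates exposed for 72 and 120 hours, in three independent runs. We would choose a density that stays subconfluent, include lower doses, and calculate each ratio at both times. If it changes, confirm with caspase-3 and PARP cleavage at 120 hours. Please wait for the later plates before reporting no carboplatin effect, even if the early counts are precise and gemcitabine shows a clear shift.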